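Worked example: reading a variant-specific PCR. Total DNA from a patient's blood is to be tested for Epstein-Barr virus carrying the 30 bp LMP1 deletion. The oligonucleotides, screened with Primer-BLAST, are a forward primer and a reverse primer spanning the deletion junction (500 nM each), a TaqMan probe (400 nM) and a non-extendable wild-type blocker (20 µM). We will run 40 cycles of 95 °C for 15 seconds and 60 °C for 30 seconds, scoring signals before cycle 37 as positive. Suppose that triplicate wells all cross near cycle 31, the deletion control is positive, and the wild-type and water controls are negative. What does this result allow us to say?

The reverse primer matches a sequence that exists only when the 30 bp segment is missing, and the probe adds a further requirement for the correct amplicon. Could wild-type virus still give a signal by mispriming? The blocker is in 40-fold excess over each primer to suppress this, and the wild-type control stayed negative. Breakthrough would also tend to appear late, whereas all three wells cross six cycles before the cutoff, corresponding to roughly 60 times the cutoff amount of template at good efficiency. Mispriming is therefore not a plausible explanation.

The positive control shows that the reaction works, the negative water control argues against reagent contamination, and agreement among the triplicates indicates more than a stray molecule. A copy number would require a standard curve, and the assay does not report whether wild-type virus is also present.

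The sample is positive: this patient's blood contains EBV DNA carrying the 30 bp LMP1 deletion.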